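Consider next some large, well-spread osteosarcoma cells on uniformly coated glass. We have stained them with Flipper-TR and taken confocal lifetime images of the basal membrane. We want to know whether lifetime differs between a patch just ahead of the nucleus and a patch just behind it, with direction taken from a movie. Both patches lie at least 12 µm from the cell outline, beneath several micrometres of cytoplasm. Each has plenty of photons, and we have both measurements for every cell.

The usual analysis subtracts one region's mean from the other's, and it goes wrong when one region touches the cell's margin. On glass, the outer micrometre or two reads high regardless of protrusion, probably because the optical section includes unadhered membrane with a lifetime about 0.25 ns longer. A thin lamellipodium can extend that mixing inward. In such cases you would fit a slope beyond the rim, or compare two edges that share it.

Now look at where our patches are. Both are at least 12 µm inside, and the upper membrane is well above the focal plane. We are comparing basal membrane with basal membrane, and there is no rim in either patch to remove.

So go ahead and subtract. For each cell, take the mean lifetime ahead of the nucleus minus the mean behind it. Report the average paired difference with its confidence interval, counting cells rather than pixels as your observations. A positive difference would generally indicate higher tension in the forward patch.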